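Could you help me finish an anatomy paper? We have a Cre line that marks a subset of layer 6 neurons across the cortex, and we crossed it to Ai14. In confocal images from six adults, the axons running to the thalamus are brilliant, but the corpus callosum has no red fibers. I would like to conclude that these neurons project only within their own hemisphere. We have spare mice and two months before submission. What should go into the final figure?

The figure needs viral tracing before it can support that conclusion. Ai14 can reveal a dense thalamic bundle while missing thin, scattered axons altogether. It also labels both hemispheres, so arriving branches look like local ones. All six brains share these problems.

1. Inject one hemisphere of your spare mice with a strong, green Cre-dependent virus. Start with 200 nL of AAV2-CAG-Flex-ArchT-GFP and allow three to four weeks.
2. Cover motor and sensory areas in separate animals, and include large injections. Record each injection's size, since a small one that shows nothing says little.
3. Confirm that green cell bodies are also red and lie only in layer 6 on the injected side.
4. Image serial sections through the callosum and the opposite cortex, beginning at the mirror image of the injection. Branches may be visible there even when you cannot find the crossing.

If you still see nothing, report the areas and injection sizes tested. A firm claim of absence deserves independent support, such as single-axon reconstruction after biotinylated dextran amine labeling.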